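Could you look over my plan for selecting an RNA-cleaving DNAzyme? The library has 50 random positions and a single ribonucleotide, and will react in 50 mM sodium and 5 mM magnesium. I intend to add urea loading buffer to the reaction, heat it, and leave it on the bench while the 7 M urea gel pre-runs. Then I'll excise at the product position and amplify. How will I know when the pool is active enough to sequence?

The natural thing is to watch for a band that strengthens each round and needs metal ions. Uncut DNA can do both. At your salt concentrations, some guanine-rich strands fold within minutes of cooling, remain folded in the gel and travel with the product. You would amplify them, and they can take over the pool.

Change the workup from round one. Chelate the magnesium with EDTA, ethanol-precipitate, and redissolve in 7 M urea loading buffer with no added salt. Finish pre-running the gel first, then give the sample five minutes at 90 °C and load it straight from the block.

When a band appears, divide one reaction between this workup and your original one, and run both with size markers. If the careful preparation shifts signal from the product position to full length, that indicates folding. Also label each side of the cleavage site differently and look for both fragments.

Should the band prove to be intact DNA, stop, and try going back to an early round. If both fragments are there, carry on and sequence the pool.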